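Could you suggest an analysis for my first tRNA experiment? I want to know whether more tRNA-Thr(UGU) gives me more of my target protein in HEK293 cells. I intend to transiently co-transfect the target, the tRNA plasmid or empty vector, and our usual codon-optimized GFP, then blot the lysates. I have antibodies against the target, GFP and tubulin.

Codon-optimized GFP goes up when HEK293 cells are co-transfected with this tRNA, even with hardly any matching codons in its sequence. A target/GFP ratio would consequently make a real increase look smaller.

Use tubulin for loading. Calculate target/tubulin with the tRNA and divide by target/tubulin with empty vector, then do the same for GFP. Tubulin is a practical reference, though not certain to be immune to the tRNA. It also misses differences in plasmid uptake, so average separate transfections. Show the target and GFP as two results.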